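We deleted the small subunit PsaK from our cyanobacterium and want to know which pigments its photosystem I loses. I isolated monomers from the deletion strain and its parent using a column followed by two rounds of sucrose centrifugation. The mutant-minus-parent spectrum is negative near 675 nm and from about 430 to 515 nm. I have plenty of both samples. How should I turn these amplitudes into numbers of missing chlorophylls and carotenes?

Those amplitudes are not ready to convert. Even after two gradients, the parent could hold more loosely associated carotenoid than the mutant, and you would count the surplus as pigment lost with PsaK. Find out first how much of the signal withstands repurification.

Keep your current spectra for comparison. Halve the sucrose concentration of each sample with buffer, then centrifuge both in the same run on new 10–30% gradients, for example for 12 hours at 240,000 × g. Stay at 0.05% dodecyl maltoside, since harsher washing could create real losses. Harvest both monomer bands and rescan under the original conditions.

After baseline correction, scale every spectrum so that its 550–750 nm area equals its assumed chlorophyll count. Each chlorophyll changes that scale by about 1%, so use the same assumptions at both stages. Plot the two differences together.

A fading blue signal with a steady red one points to loose carotenoid, and you should repeat until it levels off. A changing red signal suggests damage or free chlorophyll. Quantify only stable features. This check has had limited testing and could remove weakly bound pigments that matter to you, so report both stages.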